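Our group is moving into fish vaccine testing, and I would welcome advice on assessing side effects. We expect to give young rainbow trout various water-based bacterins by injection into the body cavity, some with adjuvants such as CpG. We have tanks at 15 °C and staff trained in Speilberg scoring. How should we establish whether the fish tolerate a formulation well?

Use that training to measure adhesions, and give pigment and fluid their own records. A low Speilberg score can accompany an obvious reaction. In juvenile trout at your temperature, plain *Aeromonas salmonicida* bacterin commonly causes isolated pigment spots after about three weeks. With CpG added, most fish have bellies swollen with fluid. Both groups still score low.

The frequency with other antigens, adjuvants or doses isn't established, so check each formulation this way:

1. Keep vaccinated, buffer-injected and uninjected fish under matching conditions.
2. Sample every group at three weeks and again at ten. The late visit alone would miss the swelling, which has resolved by then.
3. Conceal the treatments from the examiner.
4. Log distension and free fluid for every fish.
5. Beside the Speilberg score, rate pigment and adhesions on separate scales from 0 (none) to 3 (extensive), inspecting the fat under the injection site.

Where scores are similarly low but vaccinated fish have more pigment or fluid than buffer controls, the scale is overlooking a reaction. Base your verdict on all these findings from both dates.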